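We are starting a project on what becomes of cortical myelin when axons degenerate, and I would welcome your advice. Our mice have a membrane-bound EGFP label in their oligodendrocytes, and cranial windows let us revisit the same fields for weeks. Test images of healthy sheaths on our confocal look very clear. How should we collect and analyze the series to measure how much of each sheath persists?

Ordinarily one would stay with the confocal and sum whatever remains visible, but that probably underestimates surviving myelin. Once its axon is gone, a sheath can thin into faint bridges between bright portions. Two-photon imaging can detect these where confocal suggests breaks. Your healthy test images cannot reveal the problem, because those sheaths have not thinned.

Plan on two-photon excitation for the entire series. Use 920 nm, a 20×, 1.0 NA water objective, and 1.5 µm z-steps. Begin with a pilot after axon loss, adjusting power, averaging, and threshold until the bridges rise above background.

Select sheaths running parallel to the pia and align their baseline traces to later stacks. Work on projections of about eight slices, but review suspected breaks in individual slices with increased contrast. Keep bridges in the measurement, removing only shortened ends and signal-free stretches beyond a working limit of about 1.5 µm. Express the result as a percentage of baseline length.

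The bias has not been quantified, and even two-photon may overlook membrane. To gauge it, capture degenerating and healthy sheaths with both modes in one session and see whether confocal falls short only on the degenerating ones.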